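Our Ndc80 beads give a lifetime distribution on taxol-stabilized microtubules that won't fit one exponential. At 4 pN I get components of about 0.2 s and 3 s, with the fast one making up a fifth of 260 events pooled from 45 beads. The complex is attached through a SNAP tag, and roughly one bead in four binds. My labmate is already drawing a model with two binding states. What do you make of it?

I'd hold off on the model. The two components are probably real, given their fifteenfold separation and roughly 50 fast events, but pooled data can't show that one complex has two states. I'd consider these explanations in order.

1. The fast events may be background contacts between bead and microtubule. Test identically blocked beads without Ndc80 and compare events per minute of contact. If the fast rate matches, improve passivation with PEG beads or 1 mg/mL casein.

2. Beads may differ because some carry damaged or directly adsorbed complexes. Your fit predicts that about 30% of events last under 0.5 s. If these cluster on particular beads, block before coupling and use freshly gel-filtered protein. Even on blocked beads, an adsorbed complex may pull off under load, giving one short event and then nothing, though with 45 beads that can't supply all your fast events. Test for it with Ndc80 on ligand-free beads, or with its SNAP tag preblocked.

3. The complex may have two binding modes, which is plausible with both calponin homology domains and the Hec1 tail contributing. Individual beads should then show both lifetimes, in proportions independent of coating density.

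4. Multiple complexes could contribute, but are unlikely to explain the slow majority. With one bead in four binding, Poisson loading puts more than one on only about 14% of active beads, provided the protein isn't aggregated.

Start with the data you have. Set aside beads that bound only once, report their number, and see whether the fast component shrinks. Six events per bead is too few for individual fits, so shuffle lifetimes among beads and ask whether the real data cluster more strongly. Also split by day and pulling direction. Ndc80 can grip differently toward the two microtubule ends, so pooling directions could itself give two components. Fit unbinned lifetimes by maximum likelihood, including your detection cutoff and timing from when the load reaches 4 pN.

Next, run the blank and ligand-free beads and a threefold lower coating density. If both components survive on repeatedly binding beads, with little background and one pulling direction, your labmate has a good case. Then measure at about 2 and 6 pN and try a tail deletion or phosphomimetic to test the model. Until then, report two kinetic components without assigning states.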